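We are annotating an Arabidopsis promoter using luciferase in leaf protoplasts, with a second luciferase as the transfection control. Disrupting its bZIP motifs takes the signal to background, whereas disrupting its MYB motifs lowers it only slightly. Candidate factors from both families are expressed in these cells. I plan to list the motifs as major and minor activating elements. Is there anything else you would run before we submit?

Disrupt both motif sets in one construct, and see whether the light comes back. The bZIP motifs could be restraining repression through the MYB motifs, which can look mildly activating while that restraint holds.

Transfect all four constructs side by side and divide by your control luciferase. If the combined mutant clearly exceeds the bZIP mutant, describe the MYB motifs as repressive and the bZIP motifs as countering them, possibly while also activating. Without rescue, bZIP activation is plausible but unproven. Hold both annotations until then, and attach them to motifs until the proteins are identified.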